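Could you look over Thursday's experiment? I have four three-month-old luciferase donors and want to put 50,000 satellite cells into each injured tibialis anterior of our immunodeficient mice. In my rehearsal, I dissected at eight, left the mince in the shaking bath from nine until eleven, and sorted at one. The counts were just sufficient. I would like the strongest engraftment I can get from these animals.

Change the morning first. Those two hours in enzyme turn on p38 and JNK, costing you viable, engraftable cells well before injection.

At eight, collect muscle into 1 µM SB202190 with 0.25 µM SP600125, and reserve that mixture for washes. Raise them to 10 µM and 2.5 µM for mincing and every other step, including the sorter's collection tubes. Start digesting at nine. At 9:20, put the liberated cells on ice and give the remaining tissue fresh enzyme. Stop and pool at 9:40, and move your sorter booking earlier.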